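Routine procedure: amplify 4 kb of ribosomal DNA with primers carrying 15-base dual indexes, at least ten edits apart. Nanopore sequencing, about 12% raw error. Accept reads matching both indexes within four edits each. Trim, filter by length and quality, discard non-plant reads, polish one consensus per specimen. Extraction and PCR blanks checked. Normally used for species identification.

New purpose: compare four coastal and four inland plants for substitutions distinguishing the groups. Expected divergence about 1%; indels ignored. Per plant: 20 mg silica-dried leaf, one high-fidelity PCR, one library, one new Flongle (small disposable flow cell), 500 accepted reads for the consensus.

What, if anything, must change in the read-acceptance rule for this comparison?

The acceptance rule would need changing if it mixed reads between plants or selected different sequences in the two groups. At 1% divergence over 4 kb, about 40 substitutions are expected, so the question is whether either effect could create or erase such differences in a consensus.

Four edits in a 15-base index looks permissive. However, indexes at least ten edits apart cannot both lie within four edits of the same observed sequence, and a wrong match requires at least six errors in that index. More decisively, each plant has its own library and new flow cell, so there are no other specimens in the run to confuse it with and no carryover from a previous run. Contamination before PCR would acquire the correct indexes and pass any threshold. The blanks already address that risk.

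The rule could still accept some indexes more readily than others. At 12% error, an index averages 1.8 errors, and assuming independence, about 95% of reads with both indexes present should pass. A difficult index might lower that yield, but it is supplied by the primer and does not select among substitutions inside the amplicon. Every plant also contributes the same 500 reads. Nor should the later filters favour one group, since substitutions leave length unchanged, and 1% divergence is too small to appreciably shift overall read quality or make a plant read look non-plant.

The remaining question is whether the accepted reads are accurate enough. Raw error is twelve times the expected divergence, but a typical position will have roughly 440 correct reads out of 500, so random errors are outvoted even on a somewhat poorer flow cell. Systematic errors can survive polishing, but many are homopolymer indels, which are ignored. The rest depend on local sequence and should be shared wherever the groups are identical, while PCR removes any methylation differences that might otherwise affect basecalling by habitat. Variation among ribosomal repeats means that each consensus represents the plant's predominant amplified sequence, which stricter index matching would not alter.

Nothing in the read-acceptance rule needs to change. The comparison can proceed with both indexes required to match within four edits each.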